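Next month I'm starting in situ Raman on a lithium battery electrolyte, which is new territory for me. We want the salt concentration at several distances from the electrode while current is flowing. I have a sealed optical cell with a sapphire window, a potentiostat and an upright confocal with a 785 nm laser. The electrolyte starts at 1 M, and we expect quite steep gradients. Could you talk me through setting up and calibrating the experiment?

Calibrate a band ratio against concentration, which cancels most intensity drift. Use an anion band (about 740 cm⁻¹ for PF₆⁻ or TFSI⁻) over a solvent band, integrating both free and coordinated components. Measure about six standards spanning 0.1 to 3 M, solubility permitting, in the same cell at the same depth and temperature.

Fill under argon. Ideally, have the electrodes face each other horizontally and scan sideways at fixed depth, since refraction distorts depth scans. Keep the gap shallow to limit convection, and check resolution across the electrode edge.

Start with a long working distance 20× to 50× objective, 10 mW and 10 to 30 seconds per point. Confirm a flat profile at open circuit, then apply around 0.5 mA/cm², sampling every 10 to 20 µm near the electrode. Relocate its surface between scans, because deposits move it.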